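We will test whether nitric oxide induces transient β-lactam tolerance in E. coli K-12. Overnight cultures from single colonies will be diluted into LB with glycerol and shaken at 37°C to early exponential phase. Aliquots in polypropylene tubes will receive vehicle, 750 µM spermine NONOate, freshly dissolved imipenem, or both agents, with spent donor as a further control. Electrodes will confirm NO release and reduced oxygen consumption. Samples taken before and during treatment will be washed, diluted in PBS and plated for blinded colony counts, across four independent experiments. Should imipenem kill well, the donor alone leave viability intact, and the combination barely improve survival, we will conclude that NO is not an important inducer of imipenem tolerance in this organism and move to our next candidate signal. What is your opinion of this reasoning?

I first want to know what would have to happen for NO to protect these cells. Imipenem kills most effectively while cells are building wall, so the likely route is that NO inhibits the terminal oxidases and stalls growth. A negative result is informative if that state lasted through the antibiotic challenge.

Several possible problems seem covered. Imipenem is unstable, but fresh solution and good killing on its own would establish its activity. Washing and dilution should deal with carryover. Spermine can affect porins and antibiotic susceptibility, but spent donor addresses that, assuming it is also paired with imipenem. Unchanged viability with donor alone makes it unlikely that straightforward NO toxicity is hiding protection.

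But does inhibiting the oxidases actually drain these cells of energy? E. coli can ferment and use other electron acceptors, and LB offers many substrates. Cells might keep their proton motive force, and stay killable, even while oxygen consumption falls. Reasoning only makes that a possibility. It has been found experimentally that 750 µM spermine NONOate can barely protect against imipenem in LB with glycerol, yet let most cells survive in minimal glucose medium. Retained membrane energy is the likely explanation, though the evidence for it is limited.

The smallest useful check is therefore one extra medium. Grow and treat exponential cells in minimal salts with 0.4% glucose alongside the LB cultures, with the same arms, doses, density and aeration, and confirm that imipenem alone kills well in both. Protection only in minimal medium would mean that NO induces medium-dependent tolerance and should stay on your list.

Include about 50 µM CCCP, with and without imipenem, as a positive control, lowering it if it kills alone. If CCCP protects but NO fails in both media, NO probably lowered the proton motive force too little at this dose. If neither protects, you have no working positive control and the negative remains hard to read. I would withhold the conclusion until this comparison is done.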